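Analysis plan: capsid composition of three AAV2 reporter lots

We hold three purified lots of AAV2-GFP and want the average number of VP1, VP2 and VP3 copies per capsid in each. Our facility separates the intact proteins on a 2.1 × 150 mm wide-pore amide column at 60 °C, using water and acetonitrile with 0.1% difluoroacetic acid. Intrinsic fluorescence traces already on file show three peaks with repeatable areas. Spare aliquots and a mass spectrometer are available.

**Main decision.** We will acquire new data near 25 °C. Retention in this hydrophilic interaction separation weakens with heat, and VP1 and VP2 run together, so integration credits VP1 signal to VP2. At 60 °C, this can roughly halve the apparent VP1:VP2 ratio and reverse their ranking. The existing traces cannot exclude this error, since overlapping peaks can remain visible and be divided wrongly in the same way every time.

**Procedure.**

1. We will equilibrate at 25 °C, load at 85% acetonitrile, and run from 64.5% to 58.5% over 21 minutes at 0.1 mL/min, allowing for later elution.
2. Peaks will be assigned in the order VP3, VP1, VP2. Any small peak between VP3 and VP1 will be integrated separately as probable modified VP3.
3. One lot will be run at 25, 45 and 60 °C. VP1/VP2 resolution will decide the final setting, subject to acceptable recovery and carryover. Opposing changes in those two proteins with a steady sum will be read as overlap.
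4. Copies will be calculated as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A is peak area and W is tryptophan count. This approximate correction lowers VP1:VP2 by about a fifth but cannot undo overlap.
5. We will cross-check by deconvoluted intact mass spectrometry, summing extracted ion areas over each protein's proteoforms and normalizing to 60.
6. If overlap persists and the mass check is unusable, VP1 and VP2 will be reported together.

**Limitations.** Support for 25 °C is narrow and does not cover lower temperatures, which is why step 3 checks it on our column. Mass spectrometric ratios can also shift with temperature. Without a reference of known composition, results from both detectors will be described as estimates.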